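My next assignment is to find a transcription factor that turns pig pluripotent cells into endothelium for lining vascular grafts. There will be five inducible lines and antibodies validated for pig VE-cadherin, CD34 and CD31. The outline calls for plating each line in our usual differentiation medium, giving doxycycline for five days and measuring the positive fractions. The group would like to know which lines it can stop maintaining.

Dropping a line means trusting a low score, so what else could produce one? In human pluripotent cells, the base medium can shift a factor's endothelial conversion about threefold, and replating on day 2 can turn an apparently inactive factor into a promising one. I don't know whether pig cells respond that way, but it is reason enough to check before discarding anything.

I'll need our usual medium and at least one alternative, starting with plain DMEM/F12 without insulin. Within each medium, I'll dissociate and reseed one set of wells on day 2 and leave another alone. Each line's wells should come from one batch, with the same maintenance history and added growth factors, and every combination needs a no-doxycycline partner.

On day 5 I'll score the three markers separately and count cells, so I can tell a purer culture from a more productive one. Whatever helps goes into our protocol. For lines that remain low, I'll verify expression and try different densities, longer induction and FGF2. Those that express the factor and still fail are the ones I'll retire.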